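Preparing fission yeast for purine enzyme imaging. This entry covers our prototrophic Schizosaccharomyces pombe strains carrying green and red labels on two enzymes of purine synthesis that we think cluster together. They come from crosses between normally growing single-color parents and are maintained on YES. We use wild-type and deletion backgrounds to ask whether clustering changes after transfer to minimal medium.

1. Spot washed, tenfold-diluted untagged, single-tagged and double-tagged cells on YES and on minimal medium with and without adenine. An adenine requirement unique to the double implicates the combination.
2. Test even when tags avoid known binding partners. In budding yeast, separately harmless C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy, although cleavage should leave Arg2's partner untagged.
3. Repeat in every background, because genotype can change which pair fails.
4. Retag and retest failing pairs, or image single-tagged strains, because feeding adenine repairs nothing.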